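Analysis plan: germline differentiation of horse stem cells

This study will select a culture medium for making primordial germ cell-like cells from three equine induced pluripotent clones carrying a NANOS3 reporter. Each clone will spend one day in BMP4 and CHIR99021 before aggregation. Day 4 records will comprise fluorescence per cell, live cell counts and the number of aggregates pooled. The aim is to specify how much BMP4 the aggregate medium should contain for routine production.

**Conditions.** Aggregate doses of 0, 5, 25, 100 and 200 ng/ml will all be treated as production candidates and replicated equally across independent inductions. After exposure to BMP4 and a WNT agonist, some lines make fewer germ cell-like cells as further BMP4 is added.

**Gating.** Thresholds will be fixed from undifferentiated cells and reporter-free parental cells. The zero-dose sample will never define a gate or be subtracted as background. Either practice would erase real induction in what may be the best condition.

**Outcomes.** We will report the positive fraction and calculate yield as positive fraction × live cells per aggregate. Each clone will be plotted separately, without imposing a curve that starts at zero response or rises initially.

**Decision.** We will choose the dose that reproducibly performs best considering both outcomes, even if it is zero. Sorted cells must express SOX17, TFAP2C, POU5F1 and NANOS3 and show lowered SOX2.

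**Limits.** Support for omission is sparse and comes from rhinoceros, so horse clones may differ. Success at zero would establish neither BMP independence nor the ability to form gametes.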